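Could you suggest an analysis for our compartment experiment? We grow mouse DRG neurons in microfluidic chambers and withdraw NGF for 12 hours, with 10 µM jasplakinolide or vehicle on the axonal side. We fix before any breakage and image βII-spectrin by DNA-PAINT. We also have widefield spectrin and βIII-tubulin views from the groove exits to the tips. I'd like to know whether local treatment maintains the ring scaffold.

Plan on separate readouts for where spectrin remains and how regular it is. Withdrawal disorders it in place. Your dose should keep most regions periodic but can leave others bare, so imaging only convincing rings would inflate the benefit.

1. Add NGF-fed chambers with drug and with vehicle, matching exposure times. The gaps are documented in just one culture system, so estimate their extent yourself.

2. Select isolated distal axons from tubulin images, avoiding the final 40 µm. Proximal shafts can look irregular without injury, so validate the zone in fed vehicle chambers.

3. Align the widefield channels, threshold spectrin against background, and skeletonize tubulin. Occupancy is the spectrin-positive skeleton length divided by the whole skeleton length. Verify that tubulin stays sharp and unbroken through gaps.

4. Bin DNA-PAINT positions every 10 nm, autocorrelate successive 1,900 nm windows, and average by axon. Amplitude is the peak around 190 nm minus the trough around 95 nm. Compute it with and without empty windows.

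Reduced amplitude at normal occupancy means disassembly in place. Normal amplitude at reduced occupancy means preservation with patchy loss.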